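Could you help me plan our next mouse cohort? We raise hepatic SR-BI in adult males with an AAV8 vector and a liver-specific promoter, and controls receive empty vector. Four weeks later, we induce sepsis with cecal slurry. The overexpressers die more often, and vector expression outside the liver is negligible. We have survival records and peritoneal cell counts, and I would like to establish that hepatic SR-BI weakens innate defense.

Mouse adrenals stock their cholesterol from HDL, so extra SR-BI in the liver can nearly empty them and blunt corticosterone during sepsis, even without adrenal expression. The evidence comes from transgenics and is thin, so check resting adrenal Oil Red O staining and septic corticosterone in your animals.

Before blaming innate defense, randomize both vector groups to methylprednisolone plus fludrocortisone or to vehicle. Compare each steroid arm with its own vehicle arm, because steroids can erase the gap by harming controls. Rescued overexpressers with low lipid and corticosterone would suggest an adrenal contribution.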